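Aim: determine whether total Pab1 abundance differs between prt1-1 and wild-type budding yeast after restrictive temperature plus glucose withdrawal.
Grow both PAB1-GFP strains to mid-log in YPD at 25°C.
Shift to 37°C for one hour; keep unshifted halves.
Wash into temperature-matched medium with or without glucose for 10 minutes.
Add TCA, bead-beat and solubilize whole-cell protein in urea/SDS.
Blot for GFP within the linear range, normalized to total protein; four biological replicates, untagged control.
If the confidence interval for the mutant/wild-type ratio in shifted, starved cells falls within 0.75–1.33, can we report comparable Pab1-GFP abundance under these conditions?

The blot registers GFP immunoreactivity per unit of extracted protein, and that is meant to stand for all the Pab1-GFP in the cells. For it to do so, extraction has to recover the protein equally from both strains, the band has to be the fusion, and its intensity has to follow its amount.

Recovery is where I would look hardest. Heat, glucose withdrawal and an initiation defect can all redistribute Pab1 into condensates, possibly to different degrees in the two strains. In a cleared native lysate, that material could leave with the pellet and masquerade as lower abundance. Here, though, the cells go into TCA, are broken mechanically and are solubilized in urea and SDS, which should dissolve such assemblies. The acid also stops proteolysis at harvest. Band identity is covered by the untagged control, and proportionality by working within the linear range.

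Next I wonder about the denominator. An hour at 37°C will largely shut down translation in prt1-1, so the mutant may accumulate less protein per cell than the wild type. That would matter for a claim about molecules per cell, but abundance relative to total protein is an ordinary and appropriate meaning of the term, and it avoids relying on a single housekeeping protein. The unshifted and glucose-fed samples would show whether any difference preceded the stress. The tag could affect Pab1 turnover, but both strains carry it, and the proposed statement is explicitly about Pab1-GFP.

That leaves the step from a ratio to the word comparable. A merely nonsignificant difference would not support it, whereas requiring the whole confidence interval to sit inside bounds chosen beforehand does. Four replicates might give an interval too wide to qualify, but such noise would withhold the conclusion rather than manufacture it. The bounds are also essentially symmetric on a log scale, as suits a ratio.

Yes, if the interval falls within 0.75–1.33, I would report comparable Pab1-GFP abundance relative to total protein in shifted, starved cells, within that margin. The experiment can run as written.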